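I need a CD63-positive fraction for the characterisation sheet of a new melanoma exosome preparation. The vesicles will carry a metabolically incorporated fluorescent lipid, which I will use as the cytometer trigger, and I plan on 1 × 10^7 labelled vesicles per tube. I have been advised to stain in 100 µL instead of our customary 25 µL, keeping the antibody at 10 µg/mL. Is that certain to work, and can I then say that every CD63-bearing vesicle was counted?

Yes, it works where this loss is known to occur. For one anti-CD63 antibody, at least, on vesicles from a melanoma line, 100 µL gives about four times the positive percentage that 25 µL does at your input and concentration. Adding antibody to the small tube is no substitute, as 20 µg/mL yields no significant increase and merely makes the low value look final.

You cannot claim to have counted them all, though. Nobody has shown that labelling is complete at 100 µL, and your clone and preparation may show a different gain or none.

Put 1 × 10^7 labelled vesicles and 1,000 ng of antibody in 100 µL, leave them for 45 minutes at room temperature, and fix only afterwards. If you hope to save antibody on later batches, stain the same input from this preparation in 25 µL with 250 ng as well. Run triplicates and matched isotypes, wash and dilute everything alike, and scale down only if the two agree.

On this sheet, report the 100 µL result as the detectable CD63-positive fraction of labelled vesicles, with the staining conditions beside it.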